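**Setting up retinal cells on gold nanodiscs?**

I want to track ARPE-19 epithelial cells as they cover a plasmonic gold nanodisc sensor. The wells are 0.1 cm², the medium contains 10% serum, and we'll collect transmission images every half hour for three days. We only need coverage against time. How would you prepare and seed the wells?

**Best answer**

Start from the fact that your sensor is blind beyond a thin surface layer. Any such device gives more signal when more of the sample lies flat against it. If your cells grip the discs poorly or start too thinly, you'll get weak traces and may underestimate coverage.

For Caco-2 on gold nanocups, coating with polyethyleneimine (PEI) can beat bare gold, poly-L-lysine and collagen IV, and 20,000 cells per 96-well give a stable signal where 10,000 are too sparse. Other labs' results are mixed, so treat this as a candidate for your system.

Apply 100 µg/mL PEI for two hours at 37°C, wash off the toxic excess twice with sterile water, and take a baseline in medium. Scaled from a standard well, you need roughly 6,000 cells. Compare against bare sensors and the other coatings, vary PEI and cell number, and keep whichever gives the strongest consistent signal with healthy cells.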